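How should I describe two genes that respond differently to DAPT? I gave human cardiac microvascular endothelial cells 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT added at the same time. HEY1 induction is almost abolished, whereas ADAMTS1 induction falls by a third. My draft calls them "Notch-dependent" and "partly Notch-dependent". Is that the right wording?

The HEY1 claim is plausible, but the ADAMTS1 claim is premature. Under your conditions, DAPT may remove around 30% of the calcium response to Yoda1. A weaker stimulus could easily trim a transcript by a third, though it is less likely to abolish induction.

Two additions matter most. One is to measure calcium with DAPT present, since that estimate has little replication behind it. Load sister wells with 2 µM fura-2-AM for an hour, wash for 30 minutes and record a one-minute baseline before dosing. Take the 340/380 area above baseline over a fixed period including the sustained phase, minus its Yoda1-free control. Calculate the loss as 1 − (inhibitor area / vehicle area), but don't use it as a correction factor for expression.

The other is to inhibit ADAM10 with 5 µM GI254023X, verifying that calcium is preserved and cleaved Notch1 is suppressed at 30 minutes. If ADAMTS1 induction is unaffected, suspect reduced entry under DAPT. If it falls, and also falls after a NOTCH1 knockdown that spares calcium, your wording is justified.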